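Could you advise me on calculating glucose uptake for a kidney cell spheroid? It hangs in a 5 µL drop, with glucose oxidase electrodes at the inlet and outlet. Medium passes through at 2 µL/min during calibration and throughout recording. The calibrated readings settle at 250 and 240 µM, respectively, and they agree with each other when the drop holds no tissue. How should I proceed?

Your medium keeps moving throughout the measurement, at the rate used for calibration. Oxidase electrodes can mislead when flow stops in a tiny drop, because the hydrogen peroxide they detect accumulates. Your perfusion carries it away, so use the calibrated readings as they stand.

At steady state, uptake equals flow multiplied by the inlet concentration minus the outlet concentration. That is 2 µL/min × 10 µM, or 20 pmol/min for this spheroid. Your tissue-free readings leave no blank difference to subtract. Average over the plateau, and recalibrate afterward as usual to check drift.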